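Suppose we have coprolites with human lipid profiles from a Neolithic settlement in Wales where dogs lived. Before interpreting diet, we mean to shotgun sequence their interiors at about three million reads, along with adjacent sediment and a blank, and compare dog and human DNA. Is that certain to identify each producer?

No, as the sources of the reads show. Such specimens can yield abundant dog DNA, which could come from the producer, food, the deposit or handling.

Laboratory contamination can reach the blank, so compare against that. Modern DNA lacks ancient damage, so inspect both hosts' reads. Deposits can contain faeces, so equally dog-rich sediment leaves the question open. Producer and food remain, and both contribute damaged DNA.

Therefore, accept damaged human reads with little dog as support, and label sparse results as lipid-only attributions. When damaged dog reads far exceed human reads and controls, report both findings and exclude the specimen from human diet as possibly canine.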